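Can a measurement change its subject before the first reading? Pipettes used to find connections between rat hippocampal neurons can detect far fewer than optical recording does. Possibly they spill ATP and GTP on approach, quieting the synapses. The traces still look clean, so better electronics would not help.

A fluorescent sensor for a bacterial messenger can likewise work in culture yet disrupt clumping inside squid. The strain richest in the messenger forms small, scattered groups, perhaps from heavy reporter expression. Both tools may be recording a system they have altered.

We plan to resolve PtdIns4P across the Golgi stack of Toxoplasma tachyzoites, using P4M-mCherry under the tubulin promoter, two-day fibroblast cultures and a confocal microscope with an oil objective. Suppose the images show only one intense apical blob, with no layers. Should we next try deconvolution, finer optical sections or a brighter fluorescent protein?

All three options leave a binding agent at work in a living cell, where it can rearrange its target before imaging starts.

| Part | Brain slice | Squid | Toxoplasma |
|---|---|---|---|
| Tool | Pipette | Sensor | P4M |
| Process touched | Transmission | Clumping | Granule formation |
| False comfort | Clean traces | Success in culture | Normal growth |
| Error | Too few connections | Undersized clumps | Inflated apical pool |

The parallels cannot tell you what the blob is. In this parasite it is usually a cluster of undersized vesicles full of dense granule cargo, induced by P4M, probably because tight binding withholds the lipid from maturing granules. Sharper images will not turn it into a Golgi.

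Try a gentler probe next. Express GOLPH3, avoid tandem domains, and sort the imaged cells by total fluorescence. Stain the cargo protein GRA3, and keep only the brightness range that resembles probe-free parasites. There, look for a stack beside the nucleus and small apical puncta, using TgSORTLR to locate the trans-Golgi.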